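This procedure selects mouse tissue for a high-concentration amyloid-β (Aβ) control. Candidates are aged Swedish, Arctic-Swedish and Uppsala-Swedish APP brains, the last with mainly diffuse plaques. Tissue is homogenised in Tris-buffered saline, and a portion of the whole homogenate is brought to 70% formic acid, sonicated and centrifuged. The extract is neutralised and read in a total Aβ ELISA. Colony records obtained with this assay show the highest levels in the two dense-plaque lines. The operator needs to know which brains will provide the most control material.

Promoting the diffuse-plaque line over those with more total Aβ would waste tissue here. That choice can pay off when aggregates are measured in a saline supernatant spun at 16,000 g, because dense cores pellet while loose deposits probably disperse and stay suspended. In this procedure, the whole homogenate meets formic acid before any centrifugation. The acid dissolves compact and diffuse deposits alike, so plaque texture does not decide what reaches the assay. Choose by total Aβ as usual.

1. Take the line with the highest recorded total Aβ per gram at the available age. The records come from the same assay and therefore measure the quantity you need.
2. Weigh the tissue and homogenise it at a fixed ratio of buffer to tissue. This allows concentrations to be converted back to tissue content.
3. Mix the homogenate well before withdrawing a portion. Plaque cores settle, and they hold much of the peptide you want.
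4. Add formic acid to 70% in a fume hood, wearing suitable gloves and eye protection, and sonicate in a closed tube. Thorough treatment is needed to dissolve the cores.
5. Centrifuge and collect the clear extract, avoiding the lipid layer and debris. The Aβ is now dissolved, so there is no need to compare spin forces.
6. Neutralise with Tris according to the assay protocol and check the pH, because residual acid interferes with antibody binding.
7. Run a dilution series against standards in matching buffer. Multiply the extract volume by the dilution factor that gives the required control level to find how much working control you have.
8. Aliquot and freeze the stock, then assay a thawed tube to confirm recovery. Label it as total Aβ control, since the acid has dismantled the original aggregates.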